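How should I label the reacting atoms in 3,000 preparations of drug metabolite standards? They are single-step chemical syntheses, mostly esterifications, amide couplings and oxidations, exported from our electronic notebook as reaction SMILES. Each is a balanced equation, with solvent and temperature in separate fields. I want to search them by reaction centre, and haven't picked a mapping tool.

Best answer: Products that gain atoms bring a known difficulty to mind. If their donor is left off the record, a mapper may pass off an existing atom as the added one, and so invent bond changes. That is probably why RXNMapper gives more partly correct labels than maximum common substructure alignment on bare substrate–metabolite pairs, where LocalMapper nonetheless equals the alignment's exact-match rate.

The difficulty requires an atom without a source. Your equations are balanced, so even an oxygen introduced by oxidation is there on the left, in the oxidant. The metabolic ranking doesn't carry over to such records, and synthetic reactions are what RXNMapper was built for. Use it in the ordinary way: submit each complete reaction, compare bonds between mapped atoms on the two sides, and index the atoms whose bonding changes.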